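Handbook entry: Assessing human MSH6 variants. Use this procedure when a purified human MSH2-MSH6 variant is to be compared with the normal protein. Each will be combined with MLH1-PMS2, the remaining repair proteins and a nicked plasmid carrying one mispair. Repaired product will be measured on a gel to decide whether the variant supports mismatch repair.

The natural first choice is one buffer that suits wild type, but this can hide a defect. Yeast Msh2-Msh6-S1036P repairs normally at 100 mM KCl, yet repairs and activates the endonuclease poorly at 140 mM, where wild type still works.

1. Total the KCl and match it between variant and wild-type tubes, because protein stocks and diluents carry salt.
2. Run both proteins side by side at 100 and 140 mM total KCl. This comparison matters most, since 40 mM can reverse the verdict.
3. Include tubes without MLH1-PMS2 to establish background.
4. Measure nicking by denaturing gel and Southern blot at both concentrations, because lower salt can conceal the defect in this readout too.
5. If wild type also drops, try an intermediate concentration to keep a useful reference.

Is this certain to catch a faulty variant? No. The masking is known from just that yeast mutant, and human proteins may or may not share it. Report a salt-sensitive defect if only the variant drops. If it matches wild type throughout, record it as proficient at the stated KCl concentrations.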